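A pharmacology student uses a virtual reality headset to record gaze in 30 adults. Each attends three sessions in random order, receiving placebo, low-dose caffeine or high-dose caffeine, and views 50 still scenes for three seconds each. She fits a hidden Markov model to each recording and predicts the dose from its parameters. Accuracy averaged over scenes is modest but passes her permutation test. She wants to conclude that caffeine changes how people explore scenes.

**Question 1. What has her test left unexamined?**

It has ignored the random initialization of the models. Short recordings can yield different parameters from different starting values, yet every permutation reused one set of fits. Another seed could make the same recordings nonsignificant, even with accuracy averaged over 50 scenes.

**Question 2. How should she redo the analysis?**

She should name at least ten seeds before looking further and refit all recordings under each, using the same number of states and the same ordering rule. She should reduce the parameters to their first principal component, admitting more only through nested cross-validation.

Next she cross-validates each scene under each seed, holding out a person's three sessions together. Scaling, components and classifier come from the training participants alone, and doses are never scaled separately.

She then permutes the dose labels within each person about 2,000 times, carrying each permutation across all scenes, and repeats the cross-validation. For each seed, p = (1 + b)/(1 + B), where b of the B permuted means equal or exceed hers. With three balanced doses, permuted accuracy should center near one third. A much higher figure suggests leakage.

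**Question 3. What should she report and conclude?**

She should show mean accuracy, median accuracy, empirical chance and p for every seed, favoring none. The median may be steadier, but needs its own permutation distribution.

For one overall test, she can average across scenes and seeds, use identical permutations for all seeds, and apply the same formula. This extension is reasonable but unvalidated. She should add seeds until the between-seed standard deviation divided by √(number of seeds) is small beside her margin over chance.

Disagreement about significance makes the finding fragile, while agreement establishes only computational stability. Evidence on the size of seed effects is narrow, so her own reruns must show it for this headset. She should also compare fixation counts and durations, which caffeine might alter even if classification fails.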